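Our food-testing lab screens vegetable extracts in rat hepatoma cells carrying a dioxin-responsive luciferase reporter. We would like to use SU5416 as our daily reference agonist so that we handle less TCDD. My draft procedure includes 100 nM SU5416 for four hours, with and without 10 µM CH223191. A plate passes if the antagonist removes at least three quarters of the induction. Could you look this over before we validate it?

Change that acceptance rule, because it could reject perfectly good plates. SU5416 largely escapes CH223191 in short hepatoma reporter assays, so expect the combination to read close to SU5416 alone. Retention of 80 to 100% is a fair planning guess. Your hundredfold excess offers no assurance, since the antagonist is ligand-selective and 100 nM of this potent agonist may be saturating.

The evidence is narrow and results differ between labs, so check your rat line during validation.

1. Establish the time course and dose response for SU5416. Its signal can be strong at four hours and gone by 24, while TCDD's persists.
2. Titrate CH223191 against 100 nM SU5416 and, on the same plate, against 1 nM TCDD. Include vehicle and antagonist-only wells. If TCDD is not inhibited, fix the assay first.
3. Titrate SU5416 with and without 10 µM antagonist, going below its EC50. Inhibition confined to low doses suggests that higher doses outcompete the antagonist. Little shift anywhere, with TCDD blocked, suggests selectivity.
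4. Calculate retention as (combination − antagonist alone) / (agonist alone − vehicle). For 80% power at 5% significance, allow about 16 × (SD / difference)² independent replicates per group, assuming a small difference. With fewer, give a confidence interval and avoid claiming no inhibition.
5. If blockade is weak, compare aryl hydrocarbon receptor (AHR) knockout cells with parental or receptor-restored cells. Confirm with cells lacking its partner ARNT, or with competitive binding. SU5416 needs both proteins, even though it resists the antagonist.

SU5416 can still serve as your daily induction control. For the blockade criterion, keep TCDD or another agonist you have shown to be sensitive. Take the same care with the extracts, because one that resists CH223191 may still contain a true AHR agonist.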